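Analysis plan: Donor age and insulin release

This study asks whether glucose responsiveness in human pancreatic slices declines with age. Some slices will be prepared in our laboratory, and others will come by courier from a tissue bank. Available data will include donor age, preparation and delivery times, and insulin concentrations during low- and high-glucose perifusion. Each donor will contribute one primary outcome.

The customary choice is the earliest possible run, but cutting, and probably shipment, causes a temporary secretory deficit that washout does not appear to remove. Handling could then distort the age trend.

We will instead assay after about 24 hours of well-oxygenated culture on gas-permeable dishes, timed from cutting or, for couriered tissue, receipt. The outcome will be the area under the curve of insulin divided by its basal mean. Because evidence for recovery is preliminary, especially after shipment, we will check it against adjacent unrested slices from both sources.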